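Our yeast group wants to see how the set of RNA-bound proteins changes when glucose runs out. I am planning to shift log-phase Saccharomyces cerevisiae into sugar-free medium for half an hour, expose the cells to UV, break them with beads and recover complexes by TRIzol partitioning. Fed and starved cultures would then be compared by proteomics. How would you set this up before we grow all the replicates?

Make formaldehyde your first candidate, and let one flask decide. The reason comes from human HEK293T cells, where UV at 254 nm and 400 mJ/cm² captures only a modest part of what mild fixation does, with no advantage in keeping out histone H3 or actin. Yeast could respond differently.

Take three equal aliquots of the size you will use later. One gets 0.1% formaldehyde for 10 minutes at room temperature and a 5-minute quench in 125 mM glycine. One gets UV, and one gets neither. Run each through the extraction both with and without RNase. Load matching fractions of the last organic phases next to lysate, and probe for H3, actin and a binder with no RNA recognition motif, such as Scp160.

You want formaldehyde to give the most Scp160, only after RNase, without the two non-binders. Failing that, use UV if it gives enough clean signal, or rework the crosslinking and extraction. If formaldehyde passes, do the starvation survey with it and follow key hits with UV, since fixation alone cannot demonstrate direct binding.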